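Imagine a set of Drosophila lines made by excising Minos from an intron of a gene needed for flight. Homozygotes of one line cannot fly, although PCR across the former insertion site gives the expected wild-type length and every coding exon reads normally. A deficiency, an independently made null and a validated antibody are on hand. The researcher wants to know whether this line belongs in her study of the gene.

1. Do the DNA results clear the gene? They do not. Protein can be undetectable after complete Minos excision even with normal coding sequence, and PCR examines only the stretch amplified.

2. How can she test it? She should stain homozygotes next to wild type and the null, then cross the line to the deficiency and the null, scoring protein and flight in the offspring.

3. How should she act on the crosses? Complementation suggests a defect elsewhere. Failure to complement implicates this gene without revealing the causal change, so she should then keep the line as an allele and test cDNA rescue.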